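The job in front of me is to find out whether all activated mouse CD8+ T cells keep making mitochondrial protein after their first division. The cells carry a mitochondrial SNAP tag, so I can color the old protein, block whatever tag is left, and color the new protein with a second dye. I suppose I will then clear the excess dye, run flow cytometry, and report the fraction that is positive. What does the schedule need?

Above all, I need the cytometer ready when the last wash ends. Resting the cells warm would let spare dye escape, but it would also let autophagy send labeled protein to lysosomes. With OMP25-SNAP and Oregon Green, essentially all once-divided cells start positive, fading begins within an hour, and from two hours onward those low in old label look negative. I would be counting fast turnover as failure to synthesize.

I will finish the washes at 4°C and use ice as a precaution. Tag-negative and freshly blocked samples must fall clearly below my stained cells, and otherwise I will try extra washes or less dye. Reading immediately is workable, though not proven more accurate than a half-hour washout, and I cannot assume that half hour treats the subsets equally.

Any aliquot I rewarm becomes a chase, with 20 nM bafilomycin A or vehicle and readings at 30 and 60 minutes. Retention will be each subset's background-subtracted median divided by its starting value. The fraction I report will come from the earliest clean reading.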